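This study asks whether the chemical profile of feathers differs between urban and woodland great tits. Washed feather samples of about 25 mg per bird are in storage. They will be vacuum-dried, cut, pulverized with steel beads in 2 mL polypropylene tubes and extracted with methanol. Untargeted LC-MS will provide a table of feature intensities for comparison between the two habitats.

No extraction solvent will enter a tube in which feathers have been milled. Bead impacts abrade polypropylene, and methanol then releases contaminants that raise the background and may suppress feather compounds. Extracting in place and filtering afterward would remove spurious features but leave that suppression in the data.

Each powder will therefore be moved dry, without beads, to a clean tube of known mass, which will be reweighed before methanol is added. Residue will be neither scraped nor washed across. Abundance will be calculated as feature intensity divided by transferred powder mass, so that uneven recovery is not mistaken for a habitat difference.

Procedural blanks will be milled, mock-transferred and extracted with the samples. Features must reach three times their blank intensity to be retained.

Because the benefit is plausible but unestablished for feathers, additional blanks will be extracted in their milling tubes and compared with the procedural blanks for feature count and total signal. Feather spectra will also be screened for polymer series, since loaded tubes may wear differently and debris may accompany the powder.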